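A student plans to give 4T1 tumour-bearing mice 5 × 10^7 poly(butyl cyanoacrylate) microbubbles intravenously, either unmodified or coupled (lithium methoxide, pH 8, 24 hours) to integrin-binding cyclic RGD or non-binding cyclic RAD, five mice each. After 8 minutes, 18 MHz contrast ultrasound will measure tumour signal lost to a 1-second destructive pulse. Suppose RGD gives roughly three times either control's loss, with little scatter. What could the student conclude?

The destructive pulse removes both bound and circulating bubbles, so the first question is how much free agent remains at 8 minutes. A dose of 5 × 10^7 in roughly 1.5 mL of blood gives about 30,000 bubbles per microlitre, or around 1,000 per cubic millimetre of a tumour containing a few percent blood. With a circulating half-life of roughly one to three minutes, between under 1% and about 15% would remain. These free bubbles refill the imaging plane within seconds, whereas bound signal takes minutes to rebuild, so the loss measured after refill mainly represents stationary bubbles. Any residual free contribution also appears in the controls and tends to shrink the ratio.

A second possibility is that 24 hours of coupling hydrolyses some shell esters, changing charge, clearance or acoustic response. That could explain a difference from unmodified bubbles. However, RAD bubbles undergo the same chemistry and carry a peptide differing by only one methyl group. At equal injected counts, that change is very unlikely to triple brightness or non-specific retention, and the agreement between the two controls suggests that processing contributes little.

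Saturation is also unlikely to mislead. A cubic millimetre of tumour contains roughly several square millimetres of vessel wall, while even 1,000 bubbles of 2 µm diameter would cover only about 0.003 square millimetres. Binding space is ample, and acoustic shadowing or detector saturation would compress the difference.

The student could therefore conclude that RGD coupling produces sequence-specific retention of microbubbles in 4T1 tumours, and that enough peptide remains functional for molecular ultrasound imaging. Because micrometre-sized bubbles stay in the circulation, the likeliest targets are integrins such as αvβ3 on the tumour endothelium. The threefold figure describes targeted signal relative to background, rather than a fold change in integrin expression.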